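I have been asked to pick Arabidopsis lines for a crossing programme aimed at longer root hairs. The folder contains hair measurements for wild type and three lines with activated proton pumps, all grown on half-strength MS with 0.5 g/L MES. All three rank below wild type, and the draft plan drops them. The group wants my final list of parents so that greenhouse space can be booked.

I cannot discard parents on this ranking. Activated pumps acidify such weakly buffered agar, and the acidity cuts hair growth short. With stronger buffer, these could be our longest-haired lines.

Before choosing, I will sow all four genotypes on both the existing medium and one with 10 mM MES, which is 1.95 g/L anhydrous, including any in the salts. Both go to pH 5.7 with KOH. I will match potassium, since activated lines are sensitive to it.

On day three I will measure several hundred hairs per group, keeping plates as replicates. Then I will fit length against genotype, buffer and their interaction, and inspect each line's difference from wild type on each medium. If a deficit disappears or becomes an advantage at 10 mM, acidification is the likely cause and that line stays under consideration.

Evidence for this reversal covers only one pump, so our own plates must decide. My list will specify the medium, because an advantage on strong buffer may be lost wherever the progeny can acidify their surroundings.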